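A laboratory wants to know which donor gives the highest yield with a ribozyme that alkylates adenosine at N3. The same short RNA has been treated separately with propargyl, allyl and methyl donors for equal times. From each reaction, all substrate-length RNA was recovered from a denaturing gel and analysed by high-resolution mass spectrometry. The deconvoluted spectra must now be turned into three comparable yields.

A denaturing gel lies between N3 alkylation and measurement, so each product may have changed mass after forming.

Let transfer add Δ. Water attacks C2 and opens the ring, giving Δ + 18.01. Deformylation then removes a net 27.99 Da, giving Δ − 9.98. Every molecule in these states represents one transfer. With I denoting intensity at a given shift, it follows that:

P = I(Δ) + I(Δ + 18.01) + I(Δ − 9.98)

Yield ≈ P/[P + I(0)]

For propargyl, the shifts are 38.02, 56.03 and 28.03 Da, with essentially everything in the last after purification. Allyl (40.03, 58.04, 30.05) and methyl (14.02, 32.03, 4.03) convert only partly. Counting Δ alone therefore understates those two and scores propargyl near zero, potentially reversing the ranking.

The formula assumes similar recovery and ionisation, and the methyl +4.03 signal needs correction for overlapping isotopes of unmodified RNA. Since the pathway is inferred, check that fresh crude propargyl product reads +38 and that the purified +28 material still clicks with biotin azide.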